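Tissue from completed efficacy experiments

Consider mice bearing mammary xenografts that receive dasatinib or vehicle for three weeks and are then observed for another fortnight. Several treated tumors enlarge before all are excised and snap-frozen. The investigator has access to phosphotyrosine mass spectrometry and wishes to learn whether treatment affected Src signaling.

Profile these tumors before treating new animals, and expect reduced phosphorylation. Rapid clearance suggests rapid recovery, yet prolonged dasatinib dosing can leave Src family kinases, their substrates and other targets suppressed for one to three weeks. Correct loading with the immunoprecipitation supernatant, calculate log2(treated / mean vehicle) for each site within each model, and look for a coordinated fall. Neither regrowth nor the absence of a shared transcriptional response rules it out. Support comes from a single regimen, so confirm the duration with timed collections if it matters.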